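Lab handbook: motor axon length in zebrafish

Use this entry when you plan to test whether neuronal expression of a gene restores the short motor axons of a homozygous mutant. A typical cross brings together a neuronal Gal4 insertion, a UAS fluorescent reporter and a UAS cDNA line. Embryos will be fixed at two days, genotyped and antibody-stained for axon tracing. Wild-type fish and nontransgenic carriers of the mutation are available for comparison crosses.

The rescue embryos inherit a Gal4 insertion and a reporter that nontransgenic mutants lack. In flies, a driver chromosome can itself alter a mutant phenotype, which is reason to control for it in fish.

1. Breed mutants with one copy of the same Gal4 insertion and reporter, with and without the cDNA, preferably as siblings. This is the essential step, because any shortening from the driver could cancel growth from rescue in a comparison with nontransgenic mutants.

2. Collect wild-type embryos to define normal length, and cDNA-only mutants to reveal leaky expression.

3. Match stage, somite position, staining and imaging, since each affects measured length. Average the axons within each embryo so that each animal counts once.

4. Calculate R − D with a confidence interval, where R is the rescue mean and D is the mean for mutants with only the driver and reporter. This gives the length gained by adding the cDNA.

5. With W as the wild-type mean, report (R − D)/(W − D) as the fraction of the deficit recovered in Gal4-carrying mutants.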